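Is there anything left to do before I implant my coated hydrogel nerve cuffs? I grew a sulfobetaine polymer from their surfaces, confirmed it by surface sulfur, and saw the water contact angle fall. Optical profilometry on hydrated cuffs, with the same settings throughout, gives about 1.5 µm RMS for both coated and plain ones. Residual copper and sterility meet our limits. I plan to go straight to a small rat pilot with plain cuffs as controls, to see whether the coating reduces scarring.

A contact angle falls after grafting because zwitterionic groups hold water strongly, but texture can lower it too, since roughening an already wettable surface helps a drop spread. That is why good wetting sometimes misleads. When a brush grows unchecked to micrometre thickness, the gel can become several times rougher and provoke a heavier capsule than it would have without a coating.

Your profilometry shows that this has not happened. The coated and plain cuffs are equally smooth under matching conditions, and the sulfur signal independently confirms the graft. You can read the lower angle in the ordinary way, as a more hydrophilic surface. There is no reason to remake the batch with shorter chains.

Go ahead with your pilot. Assign the cuffs at random, keep their dimensions, placement and time in the animal the same, and have the sections scored blind. Record how many cuffs are encapsulated, how thick the capsules are and how much collagen there is per area. Those measurements will tell you whether the coating helps around a nerve, which no bench reading can settle.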